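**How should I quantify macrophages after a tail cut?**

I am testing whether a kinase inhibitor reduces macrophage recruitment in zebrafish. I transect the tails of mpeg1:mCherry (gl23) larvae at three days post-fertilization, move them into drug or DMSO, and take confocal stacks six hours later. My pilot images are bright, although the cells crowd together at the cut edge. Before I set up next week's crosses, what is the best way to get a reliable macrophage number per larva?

**Best answer**

Most people would count the red cells, but gl23 also labels some neutrophils, and six hours is when neutrophil recruitment peaks. Expect a red count to exceed the macrophage number by roughly a third. If your inhibitor blocks only neutrophils, you could still see fewer red cells and report a macrophage effect. Better segmentation or a nuclear label will not tell you which cells are which.

The change that matters most is to next week's cross.

1. Cross gl23 to the neutrophil reporter mpx:GFP (i114), and keep larvae with both transgenes.
2. Image both channels through the full tail thickness. Use siblings with one transgene to set thresholds and check bleed-through.
3. Count in the same region every time, such as from the end of the caudal vascular loop to the cut.
4. Step through the slices, scoring cells as red-only (R), green-only (G) or double-positive (D). For D, both colors must fill one outline. Split overlapping neighbors, and leave red cells with green inclusions in R.
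5. For each larva, report **macrophages = R** and **neutrophils = G + D**.
6. Give D/(R + G + D) separately for drug and DMSO. D/R is the relative overcount you would have made using red alone.

Double-positives may look like macrophages that ate neutrophils, but their green fills the cytoplasm instead of sitting in phagosomes. In a short timelapse, they should be rounder, faster and straighter-moving than red-only cells. If the drug does lower R, confirm that with a csf1r reporter, ignoring its labeled pigment cells.

With your setup, expect around one labeled cell in seven to be double-positive, compared with very few using mpeg1:GFP and mpx:mCherry. The evidence for those sizes is limited, so measure your own overlap instead of subtracting a set percentage.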